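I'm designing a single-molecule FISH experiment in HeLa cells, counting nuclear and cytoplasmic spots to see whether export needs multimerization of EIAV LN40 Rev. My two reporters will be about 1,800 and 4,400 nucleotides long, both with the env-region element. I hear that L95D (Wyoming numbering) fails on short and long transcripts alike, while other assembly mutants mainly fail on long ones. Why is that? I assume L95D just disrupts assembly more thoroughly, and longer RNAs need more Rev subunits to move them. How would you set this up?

L95D has a second defect, which is that it loses nuclear localization in human lines. This causes at least part of its failure on the short mat transcript. A C-terminal SV40 nuclear localization signal (NLS) partly restores localization and recovers Mat expression without restoring self-association, so poor assembly alone cannot be the explanation. With unmodified L95D, spots stranded in the nucleus could suggest a dependence that does not exist.

As for size, L95D-NLS and the normally localized E109K (LN40 numbering) do fall further below wild type on longer transcripts. Whether that comes from length itself or from added inhibitory sequence has not been established, so your subunit idea remains a hypothesis. There is no common cutoff, and transcripts of equal length can differ.

I would set it up this way.

1. Replace L95D with L95D-NLS, and compare it with wild-type Rev bearing the same NLS. E109K against ordinary wild type also works, though it retains more self-association, so normal export with it would not show that multimerization is unnecessary.

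2. Prepare separate coverslips for each reporter and for mat, which tolerates poor multimerization. Give each transcript a mutant, a wild-type and a no-Rev condition.

3. Mark the nuclei and cell boundaries, and record nuclear, cytoplasmic and total spots per cell. Keep expression low enough to resolve individual spots. Base the call on these counts, since normal protein output can hide reduced export.

4. Calculate the cytoplasmic fraction, F, for each condition. Relative export is then (F with mutant − F without Rev) divided by (F with wild type − F without Rev). Compare total counts too, so that RNA loss isn't mistaken for retention.

5. Expect L95D-NLS to score below 1 even on mat, and use that score as your benchmark. Judge your two reporters separately, calling each one dependent on multimerization if its relative export is below 1 and clearly below that of mat.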